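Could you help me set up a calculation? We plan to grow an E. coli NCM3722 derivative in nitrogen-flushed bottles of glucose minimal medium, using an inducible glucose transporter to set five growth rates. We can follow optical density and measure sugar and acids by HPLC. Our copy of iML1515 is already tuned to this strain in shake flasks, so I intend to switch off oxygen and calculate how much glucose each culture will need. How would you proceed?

Test the ATP maintenance terms before carrying them over. In these strains, fitted maintenance climbs with aerobic growth rate to roughly 70 mmol ATP/gDW/h, but anaerobically it stays near 20 at fast and slower growth alike. Keeping the aerobic line can therefore greatly overstate glucose demand. Labs differ in what they find on this gap, so start with one culture.

1. Measure growth rate, glucose uptake and succinate secretion in your fastest anaerobic condition.
2. Close oxygen uptake in the model, fix growth and succinate at the measured values, and minimize glucose uptake with your existing maintenance.
3. If the prediction matches within error, keep your parameters for that condition.

If it misses, take the same measurements at all five growth rates. Write total maintenance as slope × growth rate + intercept, and fit it so that minimum glucose uptake, under the same constraints, matches the data. Leave both terms free, because simply scaling down the aerobic line preserves a growth dependence that may not belong there. Then calculate your cultures' glucose needs from the new line.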